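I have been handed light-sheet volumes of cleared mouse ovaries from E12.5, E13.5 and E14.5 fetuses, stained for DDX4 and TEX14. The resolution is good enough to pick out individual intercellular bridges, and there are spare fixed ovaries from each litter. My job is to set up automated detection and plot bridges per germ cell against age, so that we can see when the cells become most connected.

Most people would start by detecting TEX14 spots. But TEX14 builds up after bridges form, marking roughly half at E12.5 and nine-tenths at E14.5, so my curve could nearly double without any added connections. Better imaging cannot recover unlabeled bridges.

I will stain the spares for RacGAP too, detect RacGAP rings joining two germ cells, and divide by germ-cell number. Only afterward will I score TEX14, including patches, as a separate maturity readout. Those fractions rest on limited evidence, so I will measure them at each age.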